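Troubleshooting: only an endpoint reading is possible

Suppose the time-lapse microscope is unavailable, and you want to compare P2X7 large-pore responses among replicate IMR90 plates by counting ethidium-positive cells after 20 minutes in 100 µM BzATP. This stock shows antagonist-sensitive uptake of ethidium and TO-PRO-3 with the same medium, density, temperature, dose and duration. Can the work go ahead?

Yes. An ethidium count misleads when it is taken as proof of the large pore in cells whose admission of larger dyes has not been shown. HCLE corneal monolayers, for instance, stain well with ethidium while TO-PRO-3 stays undetectable in attached cells.

Your fibroblasts already admit both dyes through a P2X7-dependent route under these exact conditions, so a second dye would repeat the answer. Keep the usual vehicle and antagonist wells, count attached ethidium-positive cells at 20 minutes, and compare the plates as planned.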